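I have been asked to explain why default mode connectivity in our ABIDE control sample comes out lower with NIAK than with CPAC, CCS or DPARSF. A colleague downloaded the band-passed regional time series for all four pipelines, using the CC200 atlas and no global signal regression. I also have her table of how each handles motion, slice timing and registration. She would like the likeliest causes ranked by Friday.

Check that the filtering happened before ranking anything. ABIDE's "filtered" NIAK series duplicate its unfiltered ones, while the other three really are band-passed, so her table misses a difference. I will fetch both variants from every pipeline and compute each subject's maximum absolute difference, where zero means the option did nothing. Power spectra, using each site's repetition time, will show which files are attenuated above 0.1 Hz. Then I will recompute the gap with everything unfiltered. Filtering could explain a modest gap, but most of a large one should survive.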